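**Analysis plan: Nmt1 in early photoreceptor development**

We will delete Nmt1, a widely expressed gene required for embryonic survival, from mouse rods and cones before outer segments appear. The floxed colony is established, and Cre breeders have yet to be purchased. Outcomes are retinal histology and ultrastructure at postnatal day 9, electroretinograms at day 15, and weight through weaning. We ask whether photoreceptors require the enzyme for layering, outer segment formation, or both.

The primary comparison will be between knockouts made with the 219-kb BAC-Crx-Cre and their Cre-negative flox/flox littermates. We exclude the 12-kb promoter Crx-Cre because it also deletes in pigment epithelium and brain and can add whorls and systemic illness. Electroretinograms would not reveal that confounding.

Layering and outer segment formation will be scored separately. Because support for this driver choice comes from a single gene pair, we will attribute defects to photoreceptors only after a reporter cross shows spared pigment epithelium. Whorls, low weight, or malocclusion will trigger a search for deletion elsewhere.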